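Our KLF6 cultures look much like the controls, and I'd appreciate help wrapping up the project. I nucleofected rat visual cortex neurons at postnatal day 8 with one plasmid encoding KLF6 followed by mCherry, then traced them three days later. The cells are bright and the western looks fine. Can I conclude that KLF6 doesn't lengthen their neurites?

You can't yet. Check whether a 2A peptide joins the two proteins. That arrangement works for the related VP16-KLF7 but can wipe out most of KLF6's growth benefit, and neither brightness nor your blot excludes this.

Repeat the experiment with tag-free KLF6 and an independent EGFP plasmid, using four parts KLF6 to one part reporter. Run an EBFP control and your present construct alongside it at the same ratio and total DNA, and trace green neurons.

The problem is not extensively documented, so let that comparison show whether it applies here. Base your conclusion on the untagged gene.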